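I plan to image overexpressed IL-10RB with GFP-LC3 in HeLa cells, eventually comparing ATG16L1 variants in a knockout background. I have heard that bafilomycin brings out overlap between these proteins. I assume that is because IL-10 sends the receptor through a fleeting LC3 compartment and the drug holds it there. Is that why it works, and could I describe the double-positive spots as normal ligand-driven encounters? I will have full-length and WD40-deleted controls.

Your explanation is a likely one, but it has not been demonstrated. Slower trafficking could lengthen brief encounters, or the drug could create overlap by trapping both proteins in stalled compartments. The spots therefore cannot be presented as normal encounters.

The effect itself is clear. In engineered mouse fibroblasts, IL-10 alone yields very little IL-10RB/LC3 overlap, whereas bafilomycin A1 pretreatment yields plenty with full-length ATG16L1 and less without the WD40 domain. In HeLa cells, overexpressed IL-10RB overlaps with GFP-LC3 under the drug even when no IL-10 is added, so you cannot assume that the ligand is responsible.

I would proceed as follows.

1. Give both control lines IL-10 only, bafilomycin only, or the two together. Dose and timing have not been optimised, so begin with 75–100 nM drug for one to two hours, then 50 ng/ml IL-10 for 30 minutes in its continued presence. Match total drug exposure in the drug-only wells.

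2. Fix and image everything identically. Record each cell's receptor vesicle total and the fraction positive for GFP-LC3. You need both because WD40 deletion reduces early receptor vesicles in fibroblasts, and lower overlap need not be specific to LC3.

3. Offset one channel to estimate how much overlap arises by chance.

4. Compare double-positive vesicles per cell between the drug-only and combined treatments. If the drug alone gives as many, do not credit the overlap to IL-10.

5. See whether the full-length and deleted controls separate. If they do not, revise dose or timing before testing variants. If they separate under the drug, apply that treatment to every line, calculate (variant − deletion)/(full-length − deletion), and label the result "overlap under bafilomycin".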